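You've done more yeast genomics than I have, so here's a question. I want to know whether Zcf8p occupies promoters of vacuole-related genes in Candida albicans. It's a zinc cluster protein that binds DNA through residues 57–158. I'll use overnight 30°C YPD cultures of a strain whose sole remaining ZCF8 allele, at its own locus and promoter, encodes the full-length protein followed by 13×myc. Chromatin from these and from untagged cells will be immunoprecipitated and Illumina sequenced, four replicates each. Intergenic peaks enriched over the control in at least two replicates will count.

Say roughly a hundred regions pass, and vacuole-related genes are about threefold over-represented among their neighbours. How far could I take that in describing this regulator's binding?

My first thought is whether the tagged protein stands in fairly for the native one, since 13×myc is a sizeable addition. To give you the wrong map, it would have to alter DNA recognition or recruitment. But it sits at the C terminus, away from the DNA-binding region at residues 57–158, and the protein is full length and expressed from its own locus and promoter. A tag that weakened binding would mostly cost you peaks, and would hardly invent a preference for vacuolar genes. So I see no reason for it to change your reading.

The untagged strain accounts for what the antibody and beads pull down anyway, and requiring peaks to recur filters out one-off noise. With about a hundred regions, threefold enrichment is meaningful provided it rests on more than a handful of genes, so give the counts and corrected P value.

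You can say that, in overnight YPD cultures at 30°C, Zcf8p occupies roughly a hundred intergenic regions, with a preference for those upstream of vacuole-related genes. That is a sound description of its binding and makes those genes good candidate regulatory targets.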